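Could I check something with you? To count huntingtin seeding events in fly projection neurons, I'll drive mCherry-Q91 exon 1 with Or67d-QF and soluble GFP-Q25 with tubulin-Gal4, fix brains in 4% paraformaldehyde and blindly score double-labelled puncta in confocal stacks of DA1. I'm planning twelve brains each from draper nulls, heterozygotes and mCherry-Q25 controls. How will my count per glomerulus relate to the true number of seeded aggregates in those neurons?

Suppose the experiment finishes with plentiful double-labelled puncta in Q91 brains, none in the mCherry-Q25 controls, and yet a wrong count. The controls would show that puncta require expanded polyglutamine, but they could not show which cell held them. That rests entirely on keeping the seed and the reporter in separate cells.

Tubulin-Gal4 does not provide that separation. It is essentially ubiquitous, so the Or67d receptor neurons making mCherry-Q91 will also make GFP-Q25. Their axons fill DA1, and Q91 aggregates will recruit Q25 from the same cytoplasm without crossing any membrane. To be tolerable, these puncta would have to be rare compared with transfer events. The reverse is expected, since nearly every donor aggregate has access to the reporter, whereas only a minority reach another cell. Ordinary confocal imaging cannot reliably assign them to intertwined axons or dendrites that are all green.

Glia will express the reporter too, adding puncta from engulfed or seeded material, although probably fewer than the donor axons contribute. The draper comparison cannot resolve this. Co-aggregation within donors needs no Draper, and impaired clearance could leave nulls with as many puncta as heterozygotes, or more, even if transfer were abolished.

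The count will therefore greatly overestimate seeded aggregates in projection neurons and mainly reflect aggregate load in the receptor axons, with no usable correction factor. GFP-Q25 should instead be driven by a projection neuron driver such as GH146-Gal4, after confirming that it is silent in Or67d neurons and in glia around DA1 at the age studied. Any glial expression can be suppressed with repo-Gal80. With that change, the same genotypes and scoring become a reasonable measure of detectable seeding in projection neurons.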